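A neuroscientist would expect a method advertised as tolerating incomplete sampling to work with any number of neurons. With slow imaging of a fixed few, however, it underestimates how strongly activity spreads, so cell count can masquerade as biology.

Similarly, mice with compressed spinal cords may take short steps, probably from pain, and be judged weaker than mice that they can outswim. Each measure has an unacknowledged second ingredient.

**Exercise**

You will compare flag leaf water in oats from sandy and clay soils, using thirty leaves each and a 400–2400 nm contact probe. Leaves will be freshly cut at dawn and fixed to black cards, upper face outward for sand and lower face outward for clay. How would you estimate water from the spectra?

**Solution**

Mounting changes along with soil, and whatever accompanies a grouping can be mistaken for its effect. Like cell count or pain, the exposed face may shift the estimate, making clay look better at supplying water.

The grounds for suspicion come from durum wheat. There, higher near-infrared and lower 1600 nm reflectance make the underside seem wetter, contrary to the strong water bands. Structure or composition probably explains it.

Oats need their own check. Before mounting, scan each leaf on both sides. Calculate your candidate indices and water thickness from the PROSPECT leaf model, which has no detectable face bias in durum. Use paired tests to choose a measure on which the sides agree, and verify it by weighing and drying a subset.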